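Whenever a signal needs a second event to follow the first, the first can go unnoticed. Consider measuring a DNA-cutting enzyme by how many yeast cells it kills. Cut near a dispensable chromosome end, and the cells acquire a new end and live. Death required both a cut and a failure to recover, so an excellent enzyme looks useless.

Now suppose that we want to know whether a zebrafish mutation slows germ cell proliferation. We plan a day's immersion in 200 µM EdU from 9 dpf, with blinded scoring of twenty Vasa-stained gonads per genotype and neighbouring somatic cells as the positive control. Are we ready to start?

Again we rely on a second event, and cells that skip it will look inactive. Replication is our cut, and incorporating EdU is our cell death. Both genotypes could read zero, concealing a real difference.

Unlike the yeast's escape, this failure is unexplained, though poor incorporation is suspected. Multiplying larval germ cells can stay unlabelled while most of the soma lights up, so our control proves too little. Laboratories disagree, so first check EdU in wild types whose germ cell counts are rising. For the comparison itself, stain closely staged larvae for Vasa and phospho-histone H3, which requires no uptake. Amplify with tyramide, and count every germ cell with signal throughout its nucleus.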